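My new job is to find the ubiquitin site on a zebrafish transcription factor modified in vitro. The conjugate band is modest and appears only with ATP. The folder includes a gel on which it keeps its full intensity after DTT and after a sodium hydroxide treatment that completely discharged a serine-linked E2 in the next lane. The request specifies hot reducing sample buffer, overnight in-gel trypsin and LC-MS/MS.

Diglycine marks a site only if its bond lasts through preparation. Thioesters and oxyesters may survive only in part, so scarce ones call for unheated SDS, no thiols and perhaps a short acidic digest.

My band resisted both reductant and base strong enough to cleave a known ester. That points to an amide, which tolerates boiling and a night at pH 8, so gentler handling would gain me nothing. I will proceed as requested, look for diglycine on lysines and the amino terminus, and accept well-localised matches absent from the reaction without ATP.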